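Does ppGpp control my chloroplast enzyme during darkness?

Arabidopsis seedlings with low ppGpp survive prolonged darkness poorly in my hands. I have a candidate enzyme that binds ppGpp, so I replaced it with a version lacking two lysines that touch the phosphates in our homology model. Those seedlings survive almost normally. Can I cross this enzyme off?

Many people would drop the candidate now, but your enzyme may still hold ppGpp by its guanine. In E. coli polymerase, mutating mainly phosphate contacts understates Site 1's role in damage survival, whereas removing base recognition nearly mimics having no ppGpp. That design needs verifying in your protein. Mutate the residues that pack against and hydrogen-bond to guanine, plus one backbone contact. Compare labeled ppGpp binding by wild type and both variants in the enzyme's working state, and check that catalysis persists. Judge seedling survival only with a variant that demonstrably fails to bind.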